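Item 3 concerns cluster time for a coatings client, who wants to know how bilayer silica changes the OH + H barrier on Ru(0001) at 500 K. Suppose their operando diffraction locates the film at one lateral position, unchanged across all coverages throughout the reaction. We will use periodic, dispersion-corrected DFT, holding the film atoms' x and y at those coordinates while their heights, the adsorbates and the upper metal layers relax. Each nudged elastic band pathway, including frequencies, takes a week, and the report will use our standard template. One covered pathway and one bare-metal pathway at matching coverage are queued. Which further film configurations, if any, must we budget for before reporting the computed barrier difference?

A single pathway per surface works for ordinary metal catalysis because the surroundings of the reacting atoms are known and stay the same from reactants to products. A weakly bound silica sheet could break that condition. If it slid as coverage changed, we might have a ring opening above the reaction in one case and a siloxane bridge in another, and an arbitrary registry would give us an arbitrary barrier. Here, though, the registry is measured under reaction conditions and holds across all coverages. Translating the film would spend a week at a time on structures the client's sample doesn't appreciably occupy.

Diffraction does give us an average, so could the sheet shift just as H reaches OH? A single hydrogen transfer is fast and local, and can hardly drag an extended film with it. Local flexing is more plausible, and fixing x and y suppresses some of that. But the adsorbates sit beneath the sheet, where the main way to relieve crowding is to lift it, and we leave the heights free. Much of the remaining strain should cancel between the initial and transition states.

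We also need the two surfaces to be comparable. Matching coverage keeps adsorbate interactions from masquerading as a film effect, while the dispersion correction supplies the attraction that sets the gap. Errors in the functional should partly cancel for the same bond-forming step. The frequencies already budgeted will verify the saddle points and give zero-point and thermal corrections at 500 K. Water escaping through the film could affect the overall rate, but that is a separate step from the barrier requested.

We need no further film configurations. Let's run the covered and bare pathways as queued, two pathway-weeks in total, and report the difference in the standard template. We can be confident that this is adequate for the measured film position.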